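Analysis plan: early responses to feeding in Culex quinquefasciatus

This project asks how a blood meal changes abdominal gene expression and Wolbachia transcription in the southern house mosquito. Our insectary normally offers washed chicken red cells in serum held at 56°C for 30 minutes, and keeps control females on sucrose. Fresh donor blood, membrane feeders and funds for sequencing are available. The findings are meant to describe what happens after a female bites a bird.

The design will include a matched unheated meal, because heating serum is itself a treatment. Blood components can stay active in the midgut for hours. Disabling them can shift hundreds of host genes and hide a symbiont response, so our routine meal cannot be assumed to represent a bite.

1. We will confirm by PCR that the colony carries Wolbachia.
2. We will split each donor's serum, heat half at 56°C for 30 minutes, and keep the remainder fresh or promptly frozen.
3. Each portion will be mixed 1:1 with the same washed cells. We will check complement activity by hemolysis assay and record any anticoagulant, since EDTA inhibits complement.
4. Sugar, heated and unheated groups will feed in parallel. We will start with at least four pools of five abdomens per group, letting pilot variance settle replication, and sample at six and 24 hours.
5. Libraries will use ribosomal RNA depletion, since poly(A) selection loses bacterial transcripts. Depth will allow for only about one read in a thousand being bacterial. Abundance will equal symbiont reads divided by host-mapped reads, multiplied by one million.
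6. We will estimate three contrasts with confidence intervals for host genes and symbiont abundance. Unheated versus sugar is primary because it best approximates natural feeding. Unheated versus heated isolates heating, and heated versus sugar describes only the processed meal.
7. RT-qPCR will verify abundance as 2^−ΔCt, where ΔCt is the Wolbachia groEL Ct minus that of a stable host reference such as RP49. DNA qPCR will distinguish more bacteria from more transcription.

Evidence for the Wolbachia effect is limited to Aedes albopictus shortly after feeding, so we will estimate its size in Culex ourselves. We will not attribute a difference specifically to complement, because heat alters other components too.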